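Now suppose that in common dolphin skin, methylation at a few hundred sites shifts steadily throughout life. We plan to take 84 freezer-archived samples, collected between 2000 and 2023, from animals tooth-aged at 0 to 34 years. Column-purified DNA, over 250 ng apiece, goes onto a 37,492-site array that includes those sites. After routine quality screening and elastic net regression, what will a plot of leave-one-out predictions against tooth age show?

Let's follow a methyl mark from the dolphin to the plot. In the skin, age is recorded as the fraction of DNA copies methylated at each informative site. We have a few hundred such sites, all shifting throughout life, so we start with a strong and redundant signal.

Next comes the freezer, for up to 23 years. Could the mark disappear, or its DNA be lost? Methylcytosine is very stable when frozen. Strands may break, and the column will leave the smallest fragments behind, but neither process has much preference for methylated copies. Bisulfite treatment then turns unmethylated cytosine into uracil and destroys more DNA. Still, 250 ng is roughly 80,000 genome copies, so even a 90% loss leaves thousands per site, and the array reads a ratio. To spoil the clock, storage would have to shift many sites in their ageing directions, or degrade samples badly without their failing quality screening. Neither is likely.

Then the fractions enter the regression. The elastic net keeps some sites and shrinks their weights, leaving a little of the age signal behind. Predictions are pulled towards the middle, most visibly when we hold out one of the oldest animals. With steady change at so many sites and a 34-year span, this should tilt the line modestly without obscuring it.

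Finally, we compare against tooth age, which has its own error as growth layers crowd together in old animals. An uncertainty of roughly one to a few years adds scatter, but is small beside the whole range.

We should see a strong, roughly linear rise near the identity line, with a correlation of perhaps 0.9 and typical errors of two to three years, both rough estimates. The slope will probably be somewhat below one, with the youngest reading slightly old and the oldest somewhat young. Storage time should leave little pattern in the residuals.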